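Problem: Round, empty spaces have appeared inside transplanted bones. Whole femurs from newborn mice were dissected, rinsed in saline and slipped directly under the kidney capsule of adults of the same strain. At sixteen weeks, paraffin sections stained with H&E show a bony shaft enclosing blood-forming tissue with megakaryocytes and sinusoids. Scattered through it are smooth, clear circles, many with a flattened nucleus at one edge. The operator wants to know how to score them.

These circles form when processing solvents dissolve the lipid in marrow adipocytes, leaving a thin rim of cytoplasm and a displaced nucleus. In grafts delivered in Matrigel, leftover gel can probably leave similar holes for weeks, so those need perilipin and lipid staining before being named. These femurs went in with only a saline rinse, so there is no gel to confuse with fat, and the surrounding tissue has the usual features of marrow. Score the circles as adipocytes on H&E, excluding vessels and tears, and report their area divided by total marrow area.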